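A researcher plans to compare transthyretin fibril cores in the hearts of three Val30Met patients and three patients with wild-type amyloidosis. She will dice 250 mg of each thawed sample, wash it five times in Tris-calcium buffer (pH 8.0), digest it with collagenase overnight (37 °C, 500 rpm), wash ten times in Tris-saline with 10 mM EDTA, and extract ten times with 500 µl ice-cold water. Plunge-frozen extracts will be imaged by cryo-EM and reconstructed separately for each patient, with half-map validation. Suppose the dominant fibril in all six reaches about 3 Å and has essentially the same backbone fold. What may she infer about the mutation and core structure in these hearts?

She may infer that, in these hearts, Val30Met does not produce a different backbone fold in the dominant fibril core. Mutant and wild-type disease have arrived at essentially the same structure.

At about 3 Å the chain can be traced and many side chains placed, so a different fold would be evident. Separate, validated reconstructions make the agreement a finding in six individual patients.

Could extraction have imposed that agreement? It would have to refold different cores into one identical, well-ordered structure. Amyloid cores are held by extensive hydrogen bonding and tight side-chain packing, and are very stable under such mild, non-denaturing conditions. Collagenase digests the surrounding matrix, EDTA removes calcium-dependent binding partners, and cold water disperses the fibrils. Shaking may shorten them, but the fragments retain the cross-sectional fold that cryo-EM reconstructs.

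The shared fold can therefore be taken to represent the dominant ordered core in these hearts. It is consistent with the mutation promoting disease by destabilising native transthyretin, without requiring a distinct final core.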